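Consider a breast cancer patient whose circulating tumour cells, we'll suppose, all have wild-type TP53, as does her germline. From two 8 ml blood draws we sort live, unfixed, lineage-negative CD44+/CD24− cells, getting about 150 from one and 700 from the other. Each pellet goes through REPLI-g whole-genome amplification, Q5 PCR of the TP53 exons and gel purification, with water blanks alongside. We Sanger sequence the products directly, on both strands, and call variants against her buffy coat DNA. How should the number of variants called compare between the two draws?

The first thing I notice is that the sorted cells go through whole-genome amplification while the buffy coat DNA presumably does not. Any copying errors would therefore belong to the tumour samples alone and would not cancel in the comparison. Water blanks would not reveal them, and sequencing both strands would only confirm an error already in the product. The smaller sample also needs more amplification, so could it show more false variants?

That depends on how much of the final product carries any one error. Direct Sanger sequencing reads the population consensus, and a variant needs to reach roughly 15 to 20% to be called. Even 150 diploid cells supply about 300 copies of TP53, or 600 template strands, so an error in the very first copy of one strand would make up roughly 0.2% of the product. With 700 cells, it would be roughly 0.04%. Both phi29 and Q5 proofread, and their rare errors are scattered across positions. The cells are also unfixed, so there is no formalin damage to add miscoding lesions or reduce the usable template.

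I also wonder whether cell loss and uneven amplification could let a few molecules dominate. An early error would need about a hundredfold enrichment in the smaller sample, as though only a handful of strands had been copied. That is a real concern with single cells, but it is unlikely with 150 live ones. Allele dropout is similarly unlikely, and it could not create a new base in any case.

I expect the same number of variants from both draws, namely zero. Any inherited polymorphisms will match the buffy coat and go uncalled, and the difference between 150 and 700 cells should not show in the traces.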